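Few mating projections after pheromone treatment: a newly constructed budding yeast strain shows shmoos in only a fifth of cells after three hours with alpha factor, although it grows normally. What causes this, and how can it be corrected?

The likeliest cause is degradation of alpha factor by the secreted Bar1 protease, which lets cells escape arrest within three hours. In order of likelihood, the possibilities are:

1. The strain is BAR1+ or the culture is too dense. Wash log phase cells into fresh medium at an OD600 of about 0.2, add 5 to 10 µg/ml alpha factor, and repeat the dose hourly. Medium at pH 3.9 also reduces degradation. For routine work, delete BAR1 and use 50 to 100 ng/ml.

2. The pheromone has deteriorated. Make a fresh stock and freeze it in single-use aliquots.

3. The culture is mixed. MATα cells and a/α diploids do not respond, so restreak and check several colonies by mating type PCR.

4. The construction has impaired signalling or polarisation. Compare independent transformants, then complement or backcross.

To distinguish these, treat the new strain alongside a known responsive MATa strain with the same BAR1 status. Score buds and shmoos every 30 minutes, sonicating briefly to separate cells. Expect about 90% unbudded cells by two hours.

Arrest followed by rebudding suggests degradation, while failure in both strains implicates the stock or dose. A subset that never stops budding suggests a mixture or weak signalling. Sustained arrest without projections calls for a higher dose before concluding that polarisation is defective, because shmooing needs more pheromone than arrest.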